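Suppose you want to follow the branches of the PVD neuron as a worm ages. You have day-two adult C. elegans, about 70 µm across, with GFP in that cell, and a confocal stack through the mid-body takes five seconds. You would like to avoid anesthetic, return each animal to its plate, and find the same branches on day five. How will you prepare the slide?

Most people would try 30% Pluronic F127 alone, because it holds larvae. Adults, however, crawl roughly 120 µm during your stack. Squeeze gently with 40 µm spacers and they still manage roughly 24. To reach one or two microns, you need enough friction against the glass, which means halving their thickness or going slightly further. Put 30 µm beads in the cold solution, press until the coverslip meets them, and let it warm. The animals cope well if you finish within ten minutes. This has not worked equally everywhere, so film a few before trusting it.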